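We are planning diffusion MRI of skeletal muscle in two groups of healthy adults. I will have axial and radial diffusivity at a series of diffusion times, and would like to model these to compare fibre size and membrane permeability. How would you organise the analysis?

A quick fit could mistake an assumption for biology. In the random permeable barrier model, fixing free diffusivity (D0) too high lowers diameter and raises permeability. Too low reverses this, and realistic values validate neither choice.

Estimate D0 from regional radial curves with all three parameters free. Then refit with D0 at axial diffusivity, at your fitted fraction of it, and lower. Leave permeability uninterpreted, since it is unstable or, with the time scale constrained, mostly follows D0. Report only diameter rankings that survive every fit, showing how the gap varies.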